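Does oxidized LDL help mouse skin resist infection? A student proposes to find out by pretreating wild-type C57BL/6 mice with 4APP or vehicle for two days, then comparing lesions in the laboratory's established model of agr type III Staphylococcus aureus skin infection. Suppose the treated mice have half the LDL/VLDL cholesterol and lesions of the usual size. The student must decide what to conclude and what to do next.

In these mice, halved cholesterol is accompanied by nearly twice the oxidation per unit of protein in isolated LDL, so the calculated total of oxidized LDL appears largely preserved.

**1. Do the similar lesions exclude a protective role?**

No. Cholesterol confirms drug action, but the proposed defender may never have been removed. Serum from such animals still inhibits type III signaling.

**2. How should depletion be assessed?**

The first criterion to try is oxidized LDL per volume of antioxidant-protected plasma. Take equal volumes from each group, dilute them alike into the linear range, capture apoB, and detect oxidized phospholipids with E06. Do not normalize to apoB, which yields oxidation per particle. A fall clearly short of cholesterol's shows that cholesterol overestimates depletion.

**3. Which design would weaken the serum defense?**

Use 4APP in Nox2-null mice, where it further reduces type III inhibition, although its effect on their total oxidized LDL isn't established. Confirm specificity by adding oxidized or equimolar native LDL back to serum. Because Nox2 loss impairs other defenses too, compare drug with vehicle within each genotype.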